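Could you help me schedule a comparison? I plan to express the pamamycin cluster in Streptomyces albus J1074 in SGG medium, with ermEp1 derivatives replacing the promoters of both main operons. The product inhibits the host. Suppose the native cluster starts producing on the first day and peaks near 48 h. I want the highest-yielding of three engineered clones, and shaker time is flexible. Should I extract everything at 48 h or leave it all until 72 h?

Run one time course before committing to either. These replacements can make product appear roughly half a day later and keep accumulating for days after the parent peaks. At 48 h your best clone could look poor, and 72 h might still cut it short. Nobody knows what causes the delay, and the evidence comes from a few coarsely sampled clones, so let your own curves show whether and how the timing moves.

1. Grow the parent and all three clones in triplicate from matched inocula.
2. Sample every 12 h from inoculation to 96 h, and also at about 18 h.
3. Measure biomass and each pamamycin congener in every sample.
4. Record onset as the interval between the last negative and first positive samples.
5. Keep sampling any culture whose titre is still rising.

If the curves match, keep 48 h for everything. If they shift or the ranking changes, first try giving each strain its own harvest, and choose the clone that yields most at its own best time.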